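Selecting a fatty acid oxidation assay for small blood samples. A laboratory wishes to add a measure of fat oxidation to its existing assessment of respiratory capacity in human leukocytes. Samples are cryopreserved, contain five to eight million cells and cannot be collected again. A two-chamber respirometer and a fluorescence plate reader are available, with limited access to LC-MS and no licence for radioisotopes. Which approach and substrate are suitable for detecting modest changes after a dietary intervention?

I would add palmitoylcarnitine to your respirometry protocol in permeabilized cells, which gives fat-supported respiration and total capacity from one sample. It tests long-chain oxidation and avoids octanoylcarnitine, which at the customary 0.5 mM can lower flux when added to uncoupled mononuclear cells. Palmitoylcarnitine still needs its own check for inhibition.

1. Thaw quickly, wash and count viable cells. Use at least four million in one 2 mL chamber of MiR05 at 37 °C, or run duplicates if you have 0.5 mL chambers.
2. Add pretitrated digitonin, 2.5 mM ADP and 0.1 mM malate. More malate raises the background and obscures the fat signal.
3. Add 10 to 40 µM palmitoylcarnitine, using the lowest saturating dose, then check membrane integrity with 10 µM cytochrome c. Record the total increase over the low-malate rate.
4. Continue with pyruvate, 2 mM malate, glutamate, succinate and uncoupler.

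The signal is small, so first run replicate frozen aliquots from spare donors to confirm that your expected change is detectable and that uncoupled capacity matches with and without palmitoylcarnitine. If it lowers capacity, measure that in a parallel chamber without it, using small chambers if cells are short. Run each participant's before and after samples together, alternating chambers, and record monocyte and platelet content.

Palmitoylcarnitine bypasses CPT1, so use palmitoyl-CoA plus carnitine if that step matters. If precision is inadequate, or you need intact-cell fat use, spend your LC-MS time on carbon-13 palmitate tracing into acylcarnitines and citrate. Plate reader oxygen kits are unlikely to resolve modest changes.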